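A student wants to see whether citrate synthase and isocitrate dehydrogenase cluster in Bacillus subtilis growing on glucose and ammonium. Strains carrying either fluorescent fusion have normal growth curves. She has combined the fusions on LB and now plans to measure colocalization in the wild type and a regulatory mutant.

Each growth curve shows tolerance of one disturbance, but an enzyme assembly may not withstand two. Contact maps cannot settle this: in budding yeast, separately tolerated C-terminal tags on Arg2 and Arg5,6 can jointly cause arginine auxotrophy, although cleavage should leave the Arg2-binding kinase untagged. Which pair fails also varies with genotype. That evidence comes from one yeast background, so she must test Bacillus directly. In both genotypes, she should spot washed dilutions of untagged, single and double strains on LB, minimal medium, and minimal medium plus glutamate, a downstream product. If only the double fails unsupplemented, she should retag and retest.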